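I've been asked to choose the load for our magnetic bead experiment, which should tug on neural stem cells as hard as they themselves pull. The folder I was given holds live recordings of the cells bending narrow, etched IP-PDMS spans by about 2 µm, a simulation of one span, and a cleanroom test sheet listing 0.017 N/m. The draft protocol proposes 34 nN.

Cleanroom figures normally come from probing dry chips, whereas cells pull in medium. Liquid alone can lower these spans' stiffness roughly sixfold, with incubation for two days changing little else. I could be badly overloading the cells.

I'll pencil in 6 nN, remembering that the ratio comes from just one design. Then I'll get a submerged, lateral AFM stiffness and multiply it by 2 µm to set the load. I won't substitute the simulation or scale by it, since wet spans can be three to eight times stiffer than unstressed models suggest.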